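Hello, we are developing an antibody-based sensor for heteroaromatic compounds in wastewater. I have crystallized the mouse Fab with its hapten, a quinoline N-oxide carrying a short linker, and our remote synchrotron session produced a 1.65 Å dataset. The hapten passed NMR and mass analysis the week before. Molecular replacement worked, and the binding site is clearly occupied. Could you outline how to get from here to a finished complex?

A diffraction map shows the molecule present during exposure, which may differ from the one you analyzed. Your hapten's oxygen could shift from nitrogen to carbon. Support for this is slim, with X-rays the suspected trigger, so let your map decide.

First, compute difference density with the binding site empty. Next, fix the ring's orientation from the linker and identify the oxygen's attachment point. If carbon looks possible, run matching refinements with N-oxide and 2-quinolone dictionaries, judging by nearby difference peaks. Finally, deposit the observed species and document the hapten added. Unresolved density calls for the original hapten with a caveat.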